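Dear colleague,

Soak a dried blood spot in water, freeze the extract, and weeks later it can contain more of the metabolite NAD+ than it started with. Enzymes probably survive the drying and make it from related compounds.

Something similar troubles people who grow the protein-trimming enzyme ACE2. Cells secrete it normally, but during culture it probably clips off its own purification tag, so that expression seems to have failed. In both cases, change during a wait gets blamed on the source. Now to your plan.

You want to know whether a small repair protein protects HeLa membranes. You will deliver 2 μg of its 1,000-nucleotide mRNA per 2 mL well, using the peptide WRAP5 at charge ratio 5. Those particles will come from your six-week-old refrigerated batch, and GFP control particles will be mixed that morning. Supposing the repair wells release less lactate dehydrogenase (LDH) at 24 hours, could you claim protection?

Only one of your mixtures will have waited, and ingredients left together can go on turning into something else. Your refrigerated tube corresponds to the extract or the culture, and its history could be credited to your protein. No enzyme is implicated, however, so an inhibitor is no answer.

The direction is a particular fact about WRAP5. At this dose, fresh particles cause roughly 20–40% of maximal LDH release, while those kept mixed at 4 °C for 30–90 days cause very little and still express well. Free peptide probably does the damage and may dwindle. The evidence is thin, but you could see protection from a protein that does nothing.

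Treat storage time as part of the formulation. Mix both mRNAs on the same day, with 3 nmol of peptide per microgram. Since you need some injury to protect against, use both fresh, on one plate, and confirm expression before claiming anything.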